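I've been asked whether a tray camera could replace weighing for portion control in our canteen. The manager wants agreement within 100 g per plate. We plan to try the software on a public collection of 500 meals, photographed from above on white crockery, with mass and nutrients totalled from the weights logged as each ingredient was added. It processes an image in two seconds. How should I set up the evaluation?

The standard I'd be judging against is itself the product of thousands of small entries. Any sum inherits its worst entry, and a score charges the whole discrepancy to the method under test. Measures of spread suffer most, since they square each miss.

Here the entries are ingredient weights. Imagine one rice portion logged 5 kg too heavy. The camera sees an ordinary lunch and appears to underestimate enormously. Across 500 meals, that adds just 10 g to mean absolute error, but takes a 40 g standard deviation to about 230 g. Limits of roughly ±80 g become ±450 g, and I'd turn down software that meets the manager's requirement.

So the labels get audited first, published or not, before I see a prediction. I'll tabulate quartiles, standard deviation and extremes for each target, looking for physically impossible servings. Then I'll compare each ingredient with its usual portions and check that the parts add up. For flagged meals I'll open the photograph, correct only on independent evidence, and recompute mass and nutrients. Real large helpings stay, irreparable records leave the corrected set, and every change is logged.

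If anything changes, I'll score the same predictions against both original and corrected labels. The manager gets both sets of errors and Bland–Altman limits, the numbers altered or excluded, and a recommendation based on the corrected set.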